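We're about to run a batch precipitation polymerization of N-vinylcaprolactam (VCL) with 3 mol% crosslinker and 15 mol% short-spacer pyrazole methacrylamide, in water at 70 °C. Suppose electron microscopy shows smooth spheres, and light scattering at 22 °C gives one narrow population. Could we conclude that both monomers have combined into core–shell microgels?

Your measurements describe shape, while your claim concerns the fate of two ingredients consumed at different speeds. A single tidy population can arise because they combined, or because the quicker one made particles by itself.

Your methacrylamide is the quicker one, and either outcome would pass both tests, so you risk reporting an imaginary VCL shell. Indeed, at this loading in batch, short-spacer monomers give nearly pure comonomer spheres with no thermal response. Pyrazoles close to the backbone probably leave the growing chains too hydrophobic for VCL to join.

So no, you couldn't. Compare sizes at 20 and 50 °C, and take a proton NMR spectrum of weighed, dialyzed, dried material in deuterated chloroform with an internal standard. Unchanged size with missing poly(VCL) signals means VCL was excluded. You can reduce the enrichment by adding the comonomer about three minutes after initiation, or avoid it with a long-spacer pyrazole methacrylate.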